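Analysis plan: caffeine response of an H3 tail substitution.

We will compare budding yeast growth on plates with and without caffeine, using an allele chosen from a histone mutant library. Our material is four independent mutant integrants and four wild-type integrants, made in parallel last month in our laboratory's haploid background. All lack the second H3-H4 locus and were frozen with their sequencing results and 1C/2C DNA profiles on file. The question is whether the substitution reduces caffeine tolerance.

Extra validation is needed when a phenotype rests on an original library stock, which may have diploidized or acquired other mutations without losing its markers. These strains are fresh, independent integrants with haploid DNA content and matched controls, so no further rebuilding is needed.

We will proceed with the ordinary comparison. For each isolate, we will divide growth on caffeine by growth without it, then compare mutant and wild-type ratios with isolates as replicates. A consistent reduction that segregates with the allele in a routine backcross will be attributed to the substitution.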